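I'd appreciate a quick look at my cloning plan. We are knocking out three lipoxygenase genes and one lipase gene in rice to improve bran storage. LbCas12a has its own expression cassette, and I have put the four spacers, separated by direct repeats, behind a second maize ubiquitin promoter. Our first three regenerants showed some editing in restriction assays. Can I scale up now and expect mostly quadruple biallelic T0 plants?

I would rebuild the guide cassette first. Three plants can show that a vector is active, but say little about its yield of complete knockouts. Although Cas12a releases its own guides, compact arrays in rice often leave most lines with an intact allele somewhere, even under a promoter as strong as yours. Adding a ribozyme to each end of the array is unlikely to solve that.

Keep your two promoters, and give every crRNA a hammerhead ribozyme upstream and an HDV ribozyme downstream. Assemble the four units in tandem by Golden Gate. Do not merge them into the nuclease transcript, because near-complete editing depends on having individual ribozymes and a dedicated cassette together.

Not every laboratory sees the same ranking, so run your current vector alongside, with the same spacers and at least 30 independent lines each. Confirm the digests by amplicon sequencing, and choose the vector with the larger fraction f of lines biallelic at all four sites. Thereafter, ln(0.05)/ln(1-f) lines, rounded up, give a 95% chance of at least one.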